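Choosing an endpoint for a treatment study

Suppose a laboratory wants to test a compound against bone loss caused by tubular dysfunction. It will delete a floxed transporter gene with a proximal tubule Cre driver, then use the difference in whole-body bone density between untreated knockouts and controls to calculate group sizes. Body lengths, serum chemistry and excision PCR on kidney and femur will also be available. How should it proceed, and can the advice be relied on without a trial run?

Whole-body density and body length both include the spine, and a femur cannot vouch for the spine. When γGT-Cre is combined with floxed Fgfr1, long bone tests negative, yet spine gives an excision signal, a finding with very little evidence behind it. The knockouts are small, most have curly tails, and somewhat under half have vertebral deformities of unknown cause. A study sized on a density difference in such animals might be sized on something other than renal bone loss.

Before calculating group sizes, take these steps.

1. Test kidney, spine and long bone separately by excision PCR in several Cre-positive flox/+ mice and Cre-negative controls. An inherited excised allele would appear in every tissue and imitate new deletion.
2. Examine tails and radiograph spines throughout the cohort, including Cre-only mice, and count malformations by genotype. A null/flox design also needs Cre-negative null/flox controls.
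3. Report limbs apart from spinal and whole-body values, with mineral and hormone results. A limb without excision can still be abnormal.

The logic of these steps needs no trial. Only a spinal sample tests spinal excision, and only a survey of the cohort shows how often malformations occur. Their outcome does need a pilot, because the pattern is established only for one γGT-Cre line with Fgfr1 in adult C57BL/6J mice. Nor is there an established size for any distortion of density, so no correction factor can be borrowed. Changing to an independent driver that tests negative in spine is the first thing to try if trouble appears, but it needs its own validation. A bone change that persists with a comparable renal defect would point to the kidney.

If spines are negative and normally formed, proceed with the calculation, noting that bulk PCR can miss rare cells. If they are positive or malformed, treat density and length as potentially confounded, and do not yet size the study on them.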